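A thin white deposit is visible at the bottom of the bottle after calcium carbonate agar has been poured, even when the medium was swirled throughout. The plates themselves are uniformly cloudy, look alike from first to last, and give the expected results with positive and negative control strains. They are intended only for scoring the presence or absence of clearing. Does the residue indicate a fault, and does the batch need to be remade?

No, the residue is normal, and the batch does not need to be remade. Calcium carbonate is almost insoluble, so its coarsest particles settle even with steady swirling. Uniform cloudiness from first plate to last, together with correct control results, shows that the plates are suitable for scoring the presence or absence of clearing.

Use them as planned, and store any spares inverted in sealed bags at about 4°C. The next batch can be prepared in the same way. If the film clings to the bottle, a rinse with vinegar will dissolve it.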